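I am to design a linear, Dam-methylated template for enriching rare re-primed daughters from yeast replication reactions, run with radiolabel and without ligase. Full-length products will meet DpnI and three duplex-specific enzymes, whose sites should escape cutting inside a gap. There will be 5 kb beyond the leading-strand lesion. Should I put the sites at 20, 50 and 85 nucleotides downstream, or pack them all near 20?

Unreplicated template would be most people's concern, but DpnI takes care of that.

What bothers me is that survival alone would define my product. A selection collects everything that passes it, and I'd naturally call it all the thing I wanted. I remember FRNK, a separately synthesised protein that matches the tail of focal adhesion kinase and so gets mistaken for its cleavage fragment on blots.

My equivalent is the lagging-strand daughter, which can withstand a cut at 20 nucleotides, though the reason is unknown. Packing the sites would preserve short gaps but make re-priming look commoner than it is.

I'll take 20, 50 and 85. Reaching that far removes nearly all these contaminants, while some re-priming gaps extend farther still. I'll add enzymes nearest first and inspect survivors on native-then-denaturing gels, since a distant cut would find duplex DNA in either daughter. I want the shortest window giving stalled and restart strands without Okazaki fragments. Shorter gaps will be lost, so I'll report a lower bound.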